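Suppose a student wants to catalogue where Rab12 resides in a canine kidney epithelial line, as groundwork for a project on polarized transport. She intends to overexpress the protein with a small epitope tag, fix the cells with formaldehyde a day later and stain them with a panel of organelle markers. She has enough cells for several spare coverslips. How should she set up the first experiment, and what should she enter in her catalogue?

She should extract a spare coverslip with cold digitonin before fixing it.

**1. Why is her original plan insufficient?**

Formaldehyde holds soluble protein in place. Overexpressed Rab12, with HA at either end, looks cytosolic in directly fixed HeLa cells but shows Golgi staining when they are extracted first. Laboratories disagree in their findings, and in kidney cells this is something to anticipate and test.

**2. How is the spare coverslip treated?**

She rinses the living cells twice in 110 mM potassium acetate, 2 mM magnesium acetate and 20 mM HEPES, pH 7.2. She adds digitonin at 40 µg/mL in the same solution for 5 minutes on ice, washes, fixes, and stains the tag and the Golgi. Directly fixed cells, untransfected cells and a soluble GFP washout control go alongside.

**3. What can she record?**

Extraction displays only protein that survives washing. Marker overlap in both extracted cells and weakly expressing, directly fixed cells supports entering "Golgi." With any other outcome, she should leave the entry open until she has imaged live cells or stained the endogenous protein.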